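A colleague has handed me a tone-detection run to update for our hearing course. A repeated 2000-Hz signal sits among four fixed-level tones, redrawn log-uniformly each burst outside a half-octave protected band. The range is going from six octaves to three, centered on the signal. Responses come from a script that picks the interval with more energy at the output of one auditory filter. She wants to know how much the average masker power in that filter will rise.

Most people would start with the density ratio, and so will I. With human listeners, narrowing such a masker can disrupt segregation and raise thresholds by roughly 20 dB, far beyond the energy change. Here the observer is a single-filter energy detector, which has no segregation to lose, and the question concerns only power.

Subtracting the protected band leaves widths of 5.5 and 2.5 octaves. Average power therefore rises by 10 log10(5.5/2.5), or about 3.4 dB. I will send her that figure and confirm it by averaging the filter output over many bursts.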